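Amine-coated magnetic particles are used to collect long-chain fluorinated pollutants from milk extracts. An acetone wash intended for fat can release the pollutants too, probably because they are held partly by hydrophobic attraction. The final extract then reads falsely low.

Clearing debris from detergent-free worm homogenates also removes membrane-bound proteins, sometimes more in one genotype than another. A protein that has merely moved then appears scarce. In each case, the missing material sits in a fraction that nobody measured.

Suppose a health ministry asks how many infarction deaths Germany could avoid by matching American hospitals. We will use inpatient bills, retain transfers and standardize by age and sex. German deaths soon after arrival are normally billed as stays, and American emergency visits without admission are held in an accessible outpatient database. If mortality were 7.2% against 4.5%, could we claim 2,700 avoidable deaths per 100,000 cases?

That claim also rests on one fraction of a divided sample. American outpatient claims correspond to the wash or pellet, and contain deaths that Germany counts as inpatient deaths. The benchmark is too low, so the claim is too high.

Because billing decides where early deaths appear, a shared definition punishes the fuller record. Retrieve American deaths without admission that list infarction first, and add them to both deaths and cases. If, for illustration, there were 60 for every 10,000 stays, mortality would become (450 + 60)/(10,000 + 60), or 5.1%. The gap would fall to about 2,100 deaths. Report both versions, and call neither gap avoidable, since severity, length of stay and prehospital deaths may still differ.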